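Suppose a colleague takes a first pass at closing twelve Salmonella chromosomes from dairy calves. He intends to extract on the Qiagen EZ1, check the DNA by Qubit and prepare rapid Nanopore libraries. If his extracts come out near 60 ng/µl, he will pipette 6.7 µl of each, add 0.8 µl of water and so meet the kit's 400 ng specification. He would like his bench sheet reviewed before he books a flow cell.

His arithmetic is correct, but the sheet should change. EZ1 eluate inhibits rapid library preparation when more than 2 µl goes in, and he would be adding over three times that. Although the limit comes from hands-on experience and lacks a documented comparison, he should follow it, since meeting the mass specification does little good in an inhibited reaction.

He also needs less DNA than he thinks. With SQK-RBK004 and R9.4.1 flow cells, about 125 ng of unpurified DNA can close a Salmonella Heidelberg chromosome, even if closure may be less dependable than at full input. His extracts would supply 120 ng in 2 µl, which is essentially that amount.

Purifying the whole batch would add work without a detectable improvement in depth, read length or closure. A 1× AMPure cleanup into water belongs only to an extract that falls well short.

The revised sheet should specify 2 µl of eluate plus 5.5 µl of water per barcode, a 48-hour run and assembly in Flye, with Canu for chromosomes that remain open.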